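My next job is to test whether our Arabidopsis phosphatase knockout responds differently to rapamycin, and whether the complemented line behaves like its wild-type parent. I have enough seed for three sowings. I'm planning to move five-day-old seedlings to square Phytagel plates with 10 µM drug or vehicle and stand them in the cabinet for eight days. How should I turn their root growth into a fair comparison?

A quick measurement on day eight could have me reporting that all three lines hardly respond. For the parent, that would be wrong: on this medium and dose, wild-type roots are inhibited for a day or two and then recover. The remaining days would swamp that effect, along with any early difference in the knockout.

So I'll tick each tip's position on the plate back at transfer and at the same hour daily, with DMSO at 0.1% everywhere. After scanning, I'll measure between ticks and divide each line's growth on drug by its own growth on vehicle, day by day. I need increments because running lengths smear out recovery. I also need all three curves, since the knockout may not recover when its parent does.

If the ratios turn out level, or sink and stay there, totals will serve. If they come back towards 1, I'll show the curves and see whether the dips are big enough, and consistent enough across sowings, to tell the lines apart. If so, I'll try the first 48 hours for all three and describe any difference, or rescue, as a change in early response.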